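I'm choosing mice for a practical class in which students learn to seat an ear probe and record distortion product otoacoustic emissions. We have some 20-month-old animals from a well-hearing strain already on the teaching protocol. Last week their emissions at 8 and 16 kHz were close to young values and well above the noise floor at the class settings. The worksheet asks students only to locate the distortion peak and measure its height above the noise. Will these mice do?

Yes, use them. Normal emissions in old mice become misleading when someone treats them as evidence that the outer hair cells have survived. Such animals can lack half or more of those cells toward the apex and still give strong signals, so a survival claim requires counts at the matching places. Your worksheet asks only for a peak and its height above the noise. You have measured exactly that, and you need no histology.

Prepare the class in the usual way.

1. Calibrate the probe and load the settings you used last week, since you know they give a clear response.
2. Anesthetize each mouse according to your protocol, keep it warm, and check that the ear canal is clear.
3. Have students seat the probe and find the peak at 2f1 − f2, where f1 and f2 are the lower and higher stimulus frequencies.
4. Have them subtract the neighboring noise level from the peak level in decibels.

Keep last week's traces at the bench for comparison. If a student cannot find the peak, check the probe fit first.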